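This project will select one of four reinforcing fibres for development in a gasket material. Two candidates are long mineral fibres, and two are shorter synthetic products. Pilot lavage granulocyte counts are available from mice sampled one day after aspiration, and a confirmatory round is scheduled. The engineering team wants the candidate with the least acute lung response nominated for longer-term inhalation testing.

The nomination will require low tissue scores as well as low counts. Choosing the smallest count alone could advance the most damaging candidate, because lung thickened and congested by long fibres may return few cells.

Each confirmatory group, including vehicle and short and long reference fibres, will be divided before dosing into lavage and histology animals. Dose and sampling time will be identical. Histology lungs will be formalin-fixed without washing, and a masked assessor will apply a preset scale to infiltrates, early granulomas and interstitial thickening in every lobe.

Candidates low on both measures will be eligible. Any candidate combining severe lesions with modest counts will be recorded as unresolved in rank and will not be nominated. If the long reference fibre registers in sections alone, we will not use the lavage order to separate candidates.

Both measures will appear in the recommendation. Counts will remain uncorrected, since support for this bias is limited and its magnitude is unknown. Nomination will not imply long-term safety, which also depends on exposure and persistence in the lung.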